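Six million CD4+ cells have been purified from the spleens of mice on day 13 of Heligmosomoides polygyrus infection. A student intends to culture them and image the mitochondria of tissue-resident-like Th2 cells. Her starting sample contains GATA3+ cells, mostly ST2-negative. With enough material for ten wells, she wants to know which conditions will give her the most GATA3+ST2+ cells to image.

Her yield equals live cells multiplied by the fraction that are GATA3+ST2+FOXP3−. Anti-CD3/CD28 would pay off only if extra growth outweighed any fall in that fraction. In cells that infection has already primed, it suppresses ST2 so strongly that the product falls too, even with IL-33 present. Prior priming also removes the need for IL-4 and anti-IFN-γ. It follows that she should use five antibody-free days in 25 ng/mL mouse IL-33 and 100 U/mL human IL-2. Adding TSLP increases the product only if IL-25 accompanies it.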